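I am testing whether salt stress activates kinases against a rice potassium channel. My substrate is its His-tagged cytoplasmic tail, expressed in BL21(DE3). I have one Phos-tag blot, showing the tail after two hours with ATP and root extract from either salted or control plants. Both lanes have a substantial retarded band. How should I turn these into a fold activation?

A retarded band collects phosphate from every stage of a protein's history, including expression in E. coli, even for tails without kinase domains. That background would flatten your fold activation. Its prevalence is poorly known, so run your stock with and without phosphatase. If it has a phosphatase-sensitive shift, treat the batch with untagged alkaline phosphatase and repurify on nickel resin to remove the enzyme. Then repeat both reactions with samples stopped at mixing. Subtract each starting shifted fraction, slow/(slow + fast), from its final value, and compare those increases.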